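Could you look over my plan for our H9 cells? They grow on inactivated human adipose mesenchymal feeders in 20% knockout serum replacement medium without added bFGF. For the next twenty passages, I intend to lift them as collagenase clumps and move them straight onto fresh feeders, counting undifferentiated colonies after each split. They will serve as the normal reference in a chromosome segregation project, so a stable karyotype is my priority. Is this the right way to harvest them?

Yes, your plan suits the job. Scraped collagenase clumps are the poorer choice on these feeders when the cells are being frozen, because Accutase single cells give more colonies after a thaw. Your cells go directly from one plate to the next, so there is no recovery from freezing to improve. Repeated single-cell passaging is also linked to the selection of abnormal clones, which is just what a chromosome reference must avoid.

Confirm karyotype and pluripotency markers at the outset. Split before colonies merge, remove any differentiated areas, and treat with collagenase until the edges begin to lift. Collect the colonies gently and pipette only enough to make evenly sized fragments. Spread these over fresh feeders in your present medium, and record the split ratio so that colony counts can be compared between passages.

Repeat the karyotype at regular intervals, such as passages ten and twenty, and ahead of any key experiment. Go ahead with collagenase clumps for the whole series.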